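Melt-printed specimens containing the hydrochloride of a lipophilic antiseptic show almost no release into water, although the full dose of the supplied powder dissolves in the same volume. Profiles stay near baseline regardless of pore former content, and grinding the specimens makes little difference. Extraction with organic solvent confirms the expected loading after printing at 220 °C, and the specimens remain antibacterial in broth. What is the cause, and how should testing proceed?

Most likely printing at 220 °C left the drug poorly soluble, possibly by driving off HCl to give the free base, so water understates release and hides differences between formulations. Solvent extraction and HPLC would still show the full loading, and broth activity can persist because little drug is needed and broth components can help dissolve it. Your powder control only shows that the unheated salt is soluble.

The next candidate is strong retention of the drug by the polymer, followed by loss onto filters or plastic. Simple entrapment is less likely, since grinding or pore former should have helped.

I would test in this order:

1. Shake ground specimen at 37 °C for 72 hours in water, in 0.01 M HCl, and in 2 wt% Tween 20 (20 g in 980 g water). Much higher release in acid supports free base, while improvement with surfactant suggests a solubility, partitioning or wetting limit. Little release in all three points to the matrix.
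2. Heat the powder at 220 °C for the total processing time, with ventilation, and measure its solubility in water and the Tween medium at 37 °C. A residue that dissolves on acidification implicates heat alone. Run TGA too, if available, to find where mass loss begins.
3. Measure the chloride to drug ratio in printed material and unheated blend. Dissolve each in a water-immiscible solvent, extract with water, and use ion chromatography or silver titration, with a polymer blank. A lower ratio after printing is the best evidence of conversion.
4. Take a dilute drug solution through your vessels and filters, with and without ground blank polymer. Loss only with polymer indicates binding and calls for a more hydrophilic matrix. Loss in both calls for different labware or centrifuging.

If surfactant helps, compare intact specimens in it before reformulating, keeping concentrations below a third of the heated drug's measured solubility. Use matched standards and drug-free blanks, since Tween can absorb in the UV, and extract spent specimens to close the mass balance. Surfactant probably overstates delivery in use, so run water and broth or simulated wound fluid alongside. Use acid only diagnostically, and check the antibacterial activity of successive eluates against drug-free controls, since broth activity could also reflect contact killing.

If conversion is confirmed and you need the soluble salt, print below the onset of mass loss, for example with polycaprolactone at 100 to 130 °C, and remove any basic additives. Failing that, load the salt after printing by soaking or coating.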